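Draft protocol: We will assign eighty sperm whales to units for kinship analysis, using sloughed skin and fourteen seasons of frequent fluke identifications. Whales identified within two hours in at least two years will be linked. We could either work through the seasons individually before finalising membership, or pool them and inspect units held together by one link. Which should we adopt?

Comments: These links have no expiry. A network built that way grows more connected with time, whether its members were always together or only lately so. Here, merging units or frequently separated matrilines could acquire many cross-links, pass the single-link inspection and depress within-unit relatedness. How often this occurs is unknown. Take the first option.

1. Form provisional units without consulting genotypes.
2. Calculate half-weight indices for each well-observed year, using daily periods and shared, coordinated clusters within about 40 metres.
3. Find each year's modules, treating modularity above roughly 0.3 as suggestive, and tabulate their days together and apart.
4. If association rises steadily from separation to near-constant company, retain the original units and record the merger's timing. If association fluctuates, retain one unit with labelled modules.
5. Repeat the kinship tests with subsets pooled and split.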